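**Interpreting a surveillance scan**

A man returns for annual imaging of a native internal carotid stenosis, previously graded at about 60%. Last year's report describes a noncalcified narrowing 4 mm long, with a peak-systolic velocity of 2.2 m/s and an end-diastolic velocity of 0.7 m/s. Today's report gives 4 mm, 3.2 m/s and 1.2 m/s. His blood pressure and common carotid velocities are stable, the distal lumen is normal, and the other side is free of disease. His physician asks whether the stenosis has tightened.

Before attributing a faster jet to a smaller opening, consider what else could have raised it. One candidate is lesion length. Among carotid stenoses of 50% or more that extend at least 7 mm or so, longer ones tend to run faster for a given area. Comparisons involving such plaques call for relating velocity to length divided by area, since velocity alone makes the longer plaque look too tight.

This man's narrowing measured 4 mm on both occasions. It has not lengthened, and it lies below the range in which the effect is seen. The scan is therefore read in the conventional way.

First, establish that the examinations are technically comparable. Each should sample the fastest part of the jet at a similar insonation angle, no greater than 60 degrees. Each should also show the whole lesion in its longest view during diastole.

Second, look for a change in the flow reaching the stenosis. Higher cardiac output or new obstruction of the opposite carotid can raise velocity. His steady pressure, unchanged common carotid velocities and healthy opposite artery argue against both.

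Third, exclude conditions that make velocity unreliable, including heavy calcification and near-occlusion. Neither is present.

Fourth, compare the readings. Peak-systolic velocity has risen by 1.0 m/s, and end-diastolic velocity has risen with it. Grade the new values using the laboratory's usual criteria.

Finally, report that the stenosis has probably tightened. The physician will weigh this alongside symptoms and any confirmatory imaging before deciding on treatment.

Reports on the influence of length are not unanimous, and the 7 mm threshold is only a guide. Readers can test both in their own practice by plotting Doppler error, judged against reference imaging, against lesion length. That uncertainty does not alter this patient's report.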